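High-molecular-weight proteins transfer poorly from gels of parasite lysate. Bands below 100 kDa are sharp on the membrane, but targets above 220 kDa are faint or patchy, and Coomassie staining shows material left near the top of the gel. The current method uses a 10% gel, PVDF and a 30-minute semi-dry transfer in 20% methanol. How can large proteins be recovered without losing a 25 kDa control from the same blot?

Switch to a gradient gel and wet transfer, since the large proteins are staying trapped in the gel.

1. Use a 4 to 12% or 4 to 15% gel, keeping the dye front on it.
2. Transfer overnight at 30 V and 4 °C in Tris-glycine with 10% methanol and 0.02% SDS to help large proteins elute.
3. Use methanol-activated 0.2 µm PVDF to retain the 25 kDa control.
4. On the first run, add a backing membrane and stain the gel afterwards. If the control passes through, reduce the SDS. If large proteins remain behind, raise it to 0.05%.

If only semi-dry equipment is available, use the gradient gel with a high-molecular-weight buffer and programme. Material stuck in the wells suggests aggregation, so heat samples at 70 °C for ten minutes instead of boiling.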